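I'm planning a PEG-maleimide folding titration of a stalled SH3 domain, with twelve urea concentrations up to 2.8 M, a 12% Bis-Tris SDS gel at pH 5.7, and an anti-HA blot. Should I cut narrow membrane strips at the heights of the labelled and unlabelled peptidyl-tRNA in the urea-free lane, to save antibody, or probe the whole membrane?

Ribosome dissociation is the usual concern in these titrations, but you stay below the roughly 3 M where it becomes a problem.

What matters more is that the strips let one sample decide where you look for eleven others that were treated differently. A protein joined to another polymer can retain an effect of its earlier treatment on a denaturing gel, so its position in one lane may not hold in the next.

Your chain is joined to tRNA, and the treatment is urea. If bands in the middle of the series slip below a cut edge, you will discard their signal. Losing unlabelled material would exaggerate unfolding, while losing labelled material would understate it.

Probe the whole membrane. Peptidyl-tRNA can run faster after incubation at intermediate urea concentrations despite the SDS, for reasons that nobody has established. This is known from one protein, so find the size of the dip for yours by first running the series without PEG-maleimide. After incubation, digest part of each sample with RNase A and load it alongside. The digests should form a level row at the free-chain position, which would tie the dip to the tRNA and give no grounds for calling it cleavage or unfolding. Then box the labelled and unlabelled bands separately in every lane.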